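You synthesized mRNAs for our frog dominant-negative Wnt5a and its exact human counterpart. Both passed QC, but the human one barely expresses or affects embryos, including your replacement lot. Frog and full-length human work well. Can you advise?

The likeliest explanation is that the truncated human protein is unstable in embryos and needs a different endpoint. Matching cuts can behave differently between species, even with the conserved cysteine retained, and RNA QC wouldn't detect that. With two lots failing and full-length human working, we wouldn't recommend a third lot of the same design.

To locate the problem, translate both dominant-negative mRNAs in reticulocyte lysate. Also inject equal amounts into sibling embryos, collecting RNA immediately and both RNA and protein at stage 10 to 11.

- If both translate and persist but human protein stays low, degradation is likely. The best cut is hard to predict, so try three or four endpoints within about 20 residues of the current one, each followed directly by a stop. Include one about 12 residues shorter, even if it loses that cysteine. Blot the pellet too, in case the protein aggregates.
- If the human RNA translates poorly or disappears faster, recode it for Xenopus and match the frog construct's UTRs, cap and tail.
- If you detect it with a Wnt5a antibody, confirm that the epitope survives truncation, although losing it wouldn't explain the weak phenotype.

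For immediate experiments, the frog dominant negative is your best option, and you can test whether it blocks human WNT5A by coinjection. If you need the human version, send us both construct sequences, lot numbers, doses and blots so we can review the design with you. Test any variants at small scale for both expression and inhibition, beside your two working mRNAs, before ordering a full batch. Too much and too little Wnt5a both disrupt gastrulation, so check that a low dose of full-length ligand eases the defect.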